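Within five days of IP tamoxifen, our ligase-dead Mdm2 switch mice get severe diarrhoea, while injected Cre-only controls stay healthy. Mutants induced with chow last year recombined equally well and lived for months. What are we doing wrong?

Your likeliest problem is the IP route. A bolus of tamoxifen in oil in the abdomen probably stresses the gut and activates p53, which ligase-dead Mdm2 cannot degrade, so gut crypts die. Injury needs both the mutation and the injection, so Cre-only controls and chow-fed mutants stay well.

1. Stop injecting, involve the vet, give fluids and euthanise mice at their endpoints.
2. Stain their intestines for p53, p21 and cleaved caspase-3 alongside controls. Crypt loss with strong p53 supports this explanation. Otherwise, check for peritonitis and infection.
3. Return to last year's chow regimen, weighing daily and starting with three mutants. If these also sicken, recheck genotypes and colony health.
4. If you need tighter timing, pilot subcutaneous dosing, with protocol approval, which can spare the gut with similar recombination. For mice over 20 g, give 3 mg on day 1 and 2 mg on days 2 to 4, rotating sites over the back.

Confirm recombination in gut epithelium itself, since escaping crypts could also explain survival on either regimen.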